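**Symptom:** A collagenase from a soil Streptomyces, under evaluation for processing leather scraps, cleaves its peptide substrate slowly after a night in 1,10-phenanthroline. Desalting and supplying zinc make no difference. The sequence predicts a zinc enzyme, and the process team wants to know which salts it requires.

**Remedy:** Try another chelator before doubting zinc. The collagenase T peptidase domain stays impaired after phenanthroline even with zinc and calcium, whereas that pair reverses EDTA inactivation. Findings vary among laboratories, so test whether your enzyme behaves likewise.

Treat separate aliquots overnight at 4 °C with each chelator at 10 mM, alongside a mock. Desalt, then supply nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both. Keep the chelator whose samples return closest to the mock given both metals. Chelation may leave considerable activity, so a few-fold gain counts as rescue.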